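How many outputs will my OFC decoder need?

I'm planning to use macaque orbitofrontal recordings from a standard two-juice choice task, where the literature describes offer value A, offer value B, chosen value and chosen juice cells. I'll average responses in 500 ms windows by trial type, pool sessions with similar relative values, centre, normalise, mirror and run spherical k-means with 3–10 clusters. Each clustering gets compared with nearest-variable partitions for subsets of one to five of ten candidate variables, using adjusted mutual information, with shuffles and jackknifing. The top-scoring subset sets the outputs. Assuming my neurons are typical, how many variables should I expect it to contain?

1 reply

Four described cell types suggest four variables, and after mirroring that would mean eight clusters. Your search covers that case, so its range is no obstacle. What matters is whether eight clusters would give the best agreement even if all four types were present.

Look at what remains after centring, normalising and mirroring. Each response becomes an axis, with baseline, gain and sign gone. In a standard offer set, the quantity of one juice tends to be high when the other is low, and choice follows the same progression. A cell falling with offer value A can therefore resemble one signalling choice of B. Chosen value, meanwhile, overlaps substantially with whichever offer spans the larger value range. Four biological classes can end up as roughly two broad pairs of lobes, one related to which juice wins and one to how much is on offer.

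Would averaging and pooling sharpen them? Averaging reduces trial noise but leaves the correlations between variables intact. Matching relative values limits smearing, again without moving those axes apart. Combining time windows may further favour the chosen variables, since they remain prominent after the offer response fades.

Might the score instead favour five, because more variables fit better? Adjusted mutual information has no such guarantee. Extra variables add boundaries through crowded regions, where k-means and nearest-variable assignment readily disagree. A coarse partition can match very well while merging real classes. Shuffles can show that the match beats chance, and jackknifing that it is stable, but both could pass whether there are two underlying signals or four overlapping ones.

My forecast is two variables, probably chosen value and something like chosen juice, with three the next most likely result. I'm moderately confident of fewer than four, and less sure of the exact count because it depends on your offers. Since that winner risks undercounting what is decodable, build for the four described outputs and drop one only if it fails on held-out trials.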